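## ADRP rings can mislead

In cultured mouse macrophages loaded with cholesteryl hemisuccinate-enriched LDL, nearly all ADRP (PLIN2) forms confocal rings around lipid. Yet these cells fill with large lipid deposits inside endolysosomes, ringed by LAMP-2. Acetylated LDL gives true cytosolic droplets, with ADRP rings but no LAMP-2 rings. ADRP rings alone therefore cannot distinguish the two kinds of storage, and counting them may overestimate droplets. Your best bet with hemisuccinate-enriched LDL is that storage is mainly endolysosomal.

The likely explanation is that the lipid ADRP appears to surround lies mainly inside endolysosomes. However, staining separate samples, permeabilized with 0.1% saponin for ADRP and 60% isopropanol for LAMP-2, is not a like-for-like comparison. Each permeabilization could favor a different population, with ADRP marking real droplets.

## Check your cells

Results differ between labs, so anyone counting droplets after hemisuccinate loading should co-stain ADRP, LAMP-2 and Bodipy, using one permeabilization confirmed to preserve all three signals. Shared rings mean ADRP alone is unreliable in your cells, whereas rings on separate structures mean you have two populations to count.

## Load and score

Load cells for 48 hours at 300–400 µg LDL protein/ml, with acetylated LDL as a droplet control and native LDL as a baseline. Monitor viability, because hemisuccinate is toxic. Keep serum present, since bench experience is that native LDL otherwise loads these cells heavily.

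Draw intensity profiles across structures in single confocal slices. LAMP-2 peaks flanking a Bodipy core indicate an endolysosome.

The first scoring method to try is to set a LAMP-2 threshold that leaves control droplets negative, then count only ADRP-positive, LAMP-2-negative structures as droplets. Report each class as a share of each cell's total Bodipy volume, listing double-positive and unresolved structures separately.

Electron microscopy is a workable supporting method, showing a bilayer around endolysosomes and a monolayer around droplets. Whole-cell mass spectrometry is another: expect cholesteryl esters to be about half linoleate with hemisuccinate-enriched LDL, likely reflecting unprocessed cargo, whereas oleate leads with acetylated LDL. Neither identifies the ADRP-ringed structures themselves, which calls for immunolabeling.

## How far it holds

This applies to RAW264.7 cells given human LDL carrying about 1,000 hemisuccinate molecules per particle, possibly far above physiological exposure. Check before relying on ADRP alone with oxidized LDL, other hemiesters, primary macrophages or tissue. ADRP remains a useful droplet marker when lysosomal processing is intact, as with acetylated LDL.

By default, stain for LAMP-2 before calling anything a droplet in hemisuccinate-loaded cells. Until then, report "ADRP-decorated neutral lipid structures."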